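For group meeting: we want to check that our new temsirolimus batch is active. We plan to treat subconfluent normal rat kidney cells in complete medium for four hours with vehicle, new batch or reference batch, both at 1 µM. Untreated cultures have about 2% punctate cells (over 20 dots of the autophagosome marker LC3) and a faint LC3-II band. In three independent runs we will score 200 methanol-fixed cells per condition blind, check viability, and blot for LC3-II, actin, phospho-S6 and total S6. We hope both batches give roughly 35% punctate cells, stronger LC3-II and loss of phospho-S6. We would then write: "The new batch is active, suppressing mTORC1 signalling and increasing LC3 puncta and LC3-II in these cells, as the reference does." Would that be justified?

Your LC3 readouts register how much lipidated LC3 is present on membranes at four hours. That can rise because more autophagosomes form or because fewer are cleared, so a lysosomal blocker could give the same dots and band. This would matter if you claimed increased autophagic flux, but your sentence claims only more puncta and LC3-II, which you measure directly.

The evidence for mTORC1 suppression comes from phospho-S6. Could that fall without active drug? Starvation, crowding or dying cells could lower it, but you are using subconfluent cells in complete medium for a short treatment, with a viability check. The vehicle control covers solvent and handling, while total S6 separates loss of phosphorylation from loss of protein. Losing the signal alongside a reference batch is what active temsirolimus should produce.

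Could the dots mislead you? Aggregates or fixation artefacts can resemble autophagosomes, but fixation is shared with the vehicle group, scoring is blind, and the blot independently tests lipidation. Your low baseline leaves plenty of room for a rise. With 200 cells, the counting error around 35% is about three percentage points, far smaller than the hoped-for change, and three runs will show whether it repeats.

An active batch might give a weak LC3 response if turnover is fast, but the reference would reveal that. Conversely, 1 µM is probably well above saturation, so a partly degraded batch could look just as good as the reference. That would undermine a claim of equal potency, but “as the reference does” says only that both produce these effects, and a batch that does so is active.

So yes, if the results come out as you hope across the three runs, with viability preserved, your sentence is justified. Go ahead as planned.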